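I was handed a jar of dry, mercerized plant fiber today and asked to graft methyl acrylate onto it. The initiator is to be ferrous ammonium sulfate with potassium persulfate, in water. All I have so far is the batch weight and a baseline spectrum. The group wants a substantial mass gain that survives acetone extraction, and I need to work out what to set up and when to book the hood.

I should book tomorrow, because this fiber needs to swell first. Drying has probably shut its pores, so reacting it today could give almost no graft despite the mercerization. I'll stir 0.5 g gently in 100 mL of water for 24 hours at room temperature, then react it in that water with equimolar iron and persulfate. With a condenser fitted, I don't expect nitrogen to help. The necessary soak time is poorly established, so I'll include replicate unsoaked controls and try longer soaks until the gain flattens.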